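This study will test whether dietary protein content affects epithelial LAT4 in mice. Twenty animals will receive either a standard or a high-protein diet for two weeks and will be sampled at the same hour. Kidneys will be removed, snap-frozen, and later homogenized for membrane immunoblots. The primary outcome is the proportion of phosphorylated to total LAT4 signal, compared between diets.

Samples will be processed by direct homogenization. A slower harvest, involving washing and cold EDTA release of villi, is warranted when LAT4 comes from small intestine, where scraping probably exposes it to luminal digestive enzymes. Kidney carries no such contents, so immediate freezing is appropriate. Tissue will be homogenized on ice with protease and phosphatase inhibitors. Phosphorylated and total signals will each be normalized to actin, and their ratio will be log-transformed and compared by Welch's t-test, with one value per mouse.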